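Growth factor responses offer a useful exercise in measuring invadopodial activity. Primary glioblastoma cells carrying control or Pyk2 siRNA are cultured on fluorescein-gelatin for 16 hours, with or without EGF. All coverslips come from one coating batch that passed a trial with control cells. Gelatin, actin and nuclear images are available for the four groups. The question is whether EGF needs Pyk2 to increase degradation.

Screen all four groups for tearing before thresholding. Pyk2 knockdown can cause cells to rip an otherwise sound coating, adding dark area that conceals inhibition. If ripping also varies with EGF, the interaction is distorted. On blinded raw images, outline sharply bounded gaps and adjoining bright wrinkles. Exclude both from background and degradation estimates, apply one threshold, and normalize to nuclei in the retained area. Report torn area and excluded cells by group. Support for these visual criteria is only qualitative, so verify uncertain gaps by metalloprotease inhibition, which should suppress digestion alone.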